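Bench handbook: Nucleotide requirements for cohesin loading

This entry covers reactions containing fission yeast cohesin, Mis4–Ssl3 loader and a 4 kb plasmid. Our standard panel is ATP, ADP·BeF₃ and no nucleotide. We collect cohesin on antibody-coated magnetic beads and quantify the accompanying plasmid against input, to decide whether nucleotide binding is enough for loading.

ADP·BeF₃ stalls cohesin and loader in an intermediate that already surrounds DNA, so it passes both cold-salt and linearization tests.

1. Capture and wash cold in 500–750 mM NaCl, omitting nucleotide and analog to prevent further gripping.
2. Incubate half the beads in high salt at **32°C for 60 minutes**, because this releases the intermediate while loaded cohesin largely stays.
3. Keep the remainder on ice to measure total entrapment.
4. Wash cold, rinse in 100 mM NaCl and elute. Report loading as 2 × warm-retained DNA/input, correcting for the split, beside the no-nucleotide background.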